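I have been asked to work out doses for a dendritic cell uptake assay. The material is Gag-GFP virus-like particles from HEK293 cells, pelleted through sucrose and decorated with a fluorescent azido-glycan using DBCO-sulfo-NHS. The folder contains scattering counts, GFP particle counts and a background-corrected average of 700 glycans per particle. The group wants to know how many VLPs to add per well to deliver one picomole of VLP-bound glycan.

I cannot use 700 yet. Extracellular vesicles pellet alongside VLPs and, despite sharing their origin, can capture nearly all the label. I will calculate their fraction, f = 1 − GFP count/scattering count, then measure glycans per vesicle, E, on mock-transfected material matched for culture history, vesicle concentration and reaction conditions. If those vesicles are representative, each VLP carries (700 − fE)/(1 − f). I will also image how many GFP spots carry glycan. If few do, and the estimate is within error of zero, this batch cannot support the dose calculation.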